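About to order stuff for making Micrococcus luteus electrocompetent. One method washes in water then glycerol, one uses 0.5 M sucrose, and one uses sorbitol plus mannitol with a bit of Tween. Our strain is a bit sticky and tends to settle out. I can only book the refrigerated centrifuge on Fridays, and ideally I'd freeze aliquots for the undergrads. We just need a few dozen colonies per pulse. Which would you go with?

I'd go with water then glycerol. You only need modest efficiency, it is the easiest method to hand on, and the cells end up ready to freeze, so one Friday can supply the class. Order glycerol and 2 mm cuvettes, plus some Tween 80, glycine and sucrose, which cover the likely snags cheaply.

Grow 200 mL in LB at 30°C in a well-shaken baffled flask, adding 0.05% Tween 80 to reduce clumping. Time the growth earlier in the week so that it reaches an OD600 of about 0.5 to 0.7 for your booking, and swirl before sampling because settling will skew the reading. Chill for 20 minutes, then wash twice in ice-cold water and twice in 10% glycerol, spinning at about 4,000 g for 10 minutes. Disperse each pellet in a milliliter or two before topping up. Finish in about 1 mL of 10% glycerol and freeze 50 µL aliquots at minus 80°C, mixing as you dispense so that the last tubes match the first.

As a starting point, pulse with 200 to 500 ng of salt-free plasmid at 2.5 kV, 25 µF and 200 ohms. Add 1 mL of rich medium immediately, shake for three hours at 30°C, and plate everything. Allow three to four days for colonies. Test a thawed aliquot before the undergrads do, alongside a no-DNA control, and plate a dilution without antibiotic to check survival.

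If survival is poor, switch to 0.5 M sucrose with 10% glycerol for washing and freezing. If survival is good but colonies are scarce, try 0.5 to 1% glycine for the last couple of doublings to weaken the wall. I'd only buy sorbitol and mannitol if both fail, since it is the Tween in that recipe that helps with stickiness. To save a Friday, split your first culture and prepare the water and sucrose versions side by side.

If clumps build up during the washes and yields are low, try washing at room temperature and icing only the finished suspension, since cold can worsen clumping in some actinomycetes. This may not hold for M. luteus or for frozen cells, so compare thawed aliquots of both preps. If it works, you won't need the Friday booking.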